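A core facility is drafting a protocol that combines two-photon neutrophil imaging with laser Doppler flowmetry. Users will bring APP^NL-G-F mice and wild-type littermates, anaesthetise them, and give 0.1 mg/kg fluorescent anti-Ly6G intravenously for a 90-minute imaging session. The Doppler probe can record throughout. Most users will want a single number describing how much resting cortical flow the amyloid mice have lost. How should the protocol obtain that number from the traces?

A quick subtraction of the labelled groups' traces can give too small a deficit. To see why, let W and M be untreated flow in wild-type and model mice. The wanted quantity is D = W − M.

Let labelling add w and m to those flows. The observed gap becomes

(W + w) − (M + m) = D − (m − w).

Identical injections therefore cancel only when m equals w. In anaesthetised APP^NL-G-F mice, this dose raises flow within 1.5 hours, while no wild-type rise is detected. With m greater than w, the gap shrinks, and a flat wild-type trace reveals nothing about m.

Results differ between labs, so the facility should check its own model mice. Give some antibody and others an equal volume of vehicle, then calculate

E = mean change from baseline with antibody − mean change from baseline with vehicle

over the 90 minutes. A positive E, judged against its uncertainty, shows that labelling alters the reading.

Before injection, both added terms are zero, leaving D itself. The protocol's default should therefore be to record resting Doppler flow, take the deficit from that segment, and then label.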